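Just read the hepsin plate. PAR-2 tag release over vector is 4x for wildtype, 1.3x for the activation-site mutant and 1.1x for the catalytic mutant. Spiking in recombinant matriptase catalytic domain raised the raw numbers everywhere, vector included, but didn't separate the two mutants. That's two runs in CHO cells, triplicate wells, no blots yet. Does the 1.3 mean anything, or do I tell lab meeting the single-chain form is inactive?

The 1.3 doesn't mean much yet, but "inactive" goes too far. Against the catalytic mutant's 1.1, it is about 7% of the wildtype window, from just two runs. I'd say, "No clear activity above the catalytic mutant, with expression still unchecked."

The spike doesn't settle it, because matriptase cuts PAR-2 directly and shouldn't be able to activate either mutant.

Next, do surface biotinylation and a reducing blot to confirm that the mutant reaches the surface and stays single-chain. Then run three more independent transfections without matriptase, sampling at several times and comparing the mutants within each run. Titrate wildtype DNA down to about 1% to find your detection limit. A reproducible gap that grows with time, at matched surface expression, would support weak single-chain activity.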